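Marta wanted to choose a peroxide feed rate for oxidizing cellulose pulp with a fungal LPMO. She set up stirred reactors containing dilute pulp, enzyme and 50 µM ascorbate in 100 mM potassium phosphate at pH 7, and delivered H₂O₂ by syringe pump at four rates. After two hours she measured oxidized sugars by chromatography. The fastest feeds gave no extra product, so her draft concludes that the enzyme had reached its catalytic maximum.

The endpoints do not support that conclusion, because they merge speed with survival. Phosphate can shorten the working life of some LPMOs under peroxide and make copper reduction roughly ten times slower. Slow reduction costs product only when the enzyme needs reducing again faster than ascorbate can manage. Marta's reactors invite this, since ascorbate is scarce and dilute pulp leaves unbound enzyme for peroxide to reoxidize.

She should proceed as follows.

1. Run phosphate, MOPS and Bis-Tris reactors at identical pH, temperature and feed, quenching samples rapidly throughout.
2. Compare early slopes and final yields separately. Slopes that merely track the pump say nothing about capacity.
3. When product stalls, stop the feed, confirm that peroxide remains and add enzyme. Resumed consumption points to inactivation.
4. Vary ascorbate and pulp independently. A phosphate deficit that grows as either decreases suggests limiting reduction.

That last pattern is inferred for phosphate, and susceptibility differs between enzymes, so stopped-flow reduction measurements would strengthen the diagnosis. She should choose her feed after choosing her buffer.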